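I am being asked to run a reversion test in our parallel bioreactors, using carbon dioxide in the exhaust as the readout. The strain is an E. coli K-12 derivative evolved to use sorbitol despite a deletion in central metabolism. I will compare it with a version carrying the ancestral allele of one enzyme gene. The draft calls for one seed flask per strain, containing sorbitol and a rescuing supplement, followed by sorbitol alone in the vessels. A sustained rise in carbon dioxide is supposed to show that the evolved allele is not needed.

An exhaust signal adds up the respiration of whichever cells are in the vessel. A small population of suppressor mutants could eventually give me a convincing rise while the true revertants never divide. With one shared seed, every vessel could inherit the same mutants and even agree nicely.

The sorbitol in that seed is what bothers me. For serA reversion in one glycerol-evolved Δeno background, preculturing with the test substrate can produce growth by cells with new mutations in the restored gene, despite washing. They probably multiply in the preculture. Replacing glycerol with xylose works there, but my strain and substrate differ, so I need a check before committing the reactors.

1. I will pick a replacement for sorbitol that feeds the same side of our block. I will split revertant and parent colonies between the two seed media, both supplemented.
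2. I will plate known numbers of washed cells on sorbitol alone and on permissive agar. The replacement wins if it eliminates early revertant colonies while revertants survive and the parent grows well. The original medium remains acceptable if revertants consistently fail to grow after it.
3. If both allow escape, I will first try restreaking the stocks on sorbitol-free plates, keeping passages few.
4. With the medium settled, I will grow about eight revertant seeds from separate verified colonies, plus matching parent seeds.
5. Each gets three washes in carbon-free M9, with three-minute spins at 6,000 × g, and its own vessel at OD600 0.01. Supplemented side cultures will confirm viability.
6. I will follow individual traces for five days or longer, confirming any rise by optical density.
7. From every revertant vessel that grows, I will sequence the entire restored gene, since the edited site alone could look perfect.

A growing parent beside viable, nongrowing revertants will support necessity. I will report the allele as dispensable only if independently seeded vessels grow alike without new mutations.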